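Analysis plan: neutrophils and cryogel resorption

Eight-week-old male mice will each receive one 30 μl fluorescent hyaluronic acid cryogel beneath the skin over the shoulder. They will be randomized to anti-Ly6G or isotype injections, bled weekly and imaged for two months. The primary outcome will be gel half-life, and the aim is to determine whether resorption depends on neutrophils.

Signals will be normalized to day 3. Similar half-lives alone will not establish independence from neutrophils, because this gel resorbs almost normally under depletion while retaining a minority of them, and scarcely resorbs without the phagocyte oxidase.

Interpretation will therefore rest first on counts in the gel and adjacent tissue. Additional mice from both arms will be sampled on day 1 and near the control half-life, with intracellular Ly6G staining to reveal masked cells.

Two supporting analyses will follow. We will compare gp91phox-deficient males with controls of the same age, sex and background, reading a stall as oxidase dependence. We will also relate resorption to cell recovery after 1000 cGy and syngeneic, lineage-depleted marrow, sampling on days 5, 16, 21 and 26, with nonirradiated controls on days 5 and 16. Neither result will be assigned to a lineage, since both interventions affect macrophages.

If resorption is normal and an independent marker confirms that neutrophils are absent throughout, we will declare them dispensable. If they persist, we will report their contribution as undetermined.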